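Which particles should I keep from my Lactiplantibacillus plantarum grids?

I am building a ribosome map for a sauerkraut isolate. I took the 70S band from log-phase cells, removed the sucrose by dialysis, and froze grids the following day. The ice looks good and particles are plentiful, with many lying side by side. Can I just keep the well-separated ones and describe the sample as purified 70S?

That description could hide abundant genuine 100S dimers. Your organism has long-form hibernation promoting factor (HPF), itself a dimer, so ribosomes collected singly can probably grab vacant partners afterward, even in log-phase preparations.

Before discarding neighbors, see whether they consistently meet 30S to 30S. Hand-count those pairs (D) and lone ribosomes (M), then report 2D/(2D+M) as the dimerized share on your grids. Evidence outside Lactococcus is lacking here, so also check whether the dialyzed material gives a 100S band. A dependable dimer-free control needs an HPF knockout or dimerization-domain deletion.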